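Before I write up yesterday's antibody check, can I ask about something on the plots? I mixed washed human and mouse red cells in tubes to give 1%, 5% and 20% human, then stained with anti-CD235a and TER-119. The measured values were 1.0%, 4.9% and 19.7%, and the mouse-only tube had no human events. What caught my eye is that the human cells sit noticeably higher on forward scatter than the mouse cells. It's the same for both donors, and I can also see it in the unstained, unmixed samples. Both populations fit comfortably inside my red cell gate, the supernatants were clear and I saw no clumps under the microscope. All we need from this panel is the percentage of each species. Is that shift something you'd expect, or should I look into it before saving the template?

Yes, that shift is expected, and you can save the template. Human red cells are about 90 fL, against roughly 45 to 50 fL for mouse cells, so they normally sit higher on forward scatter. Seeing it with both donors and in unstained, unmixed samples fits that size difference.

Your measured percentages match the mixtures closely and the mouse-only tube is clean, so the panel is doing what you need. Keep the red cell gate wide enough for both populations, as it is now, and assign species by CD235a and TER-119. For the write-up, you could say, "Human red cells showed higher forward scatter than mouse red cells, consistent with their larger size."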